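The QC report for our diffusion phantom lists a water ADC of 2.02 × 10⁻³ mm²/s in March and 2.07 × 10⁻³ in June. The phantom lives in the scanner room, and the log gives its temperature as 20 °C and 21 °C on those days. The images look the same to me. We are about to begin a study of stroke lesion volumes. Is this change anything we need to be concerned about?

No, this is what you would expect from the temperature. Water diffusivity rises by about 2.5% per degree near room temperature, which matches your change. Reference values are about 2.02 × 10⁻³ mm²/s at 20 °C and 2.07 to 2.08 × 10⁻³ at 21 °C, so both readings are on target and you can start the study.

Keep the diffusion protocol and lesion threshold fixed, and scan the phantom monthly and after any service or upgrade. It helps to plot measured ADC as a percentage of the expected value at that day's temperature, so that room fluctuations don't look like drift. I would investigate a persistent deviation beyond about 3%, checking the thermometer and phantom positioning first.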